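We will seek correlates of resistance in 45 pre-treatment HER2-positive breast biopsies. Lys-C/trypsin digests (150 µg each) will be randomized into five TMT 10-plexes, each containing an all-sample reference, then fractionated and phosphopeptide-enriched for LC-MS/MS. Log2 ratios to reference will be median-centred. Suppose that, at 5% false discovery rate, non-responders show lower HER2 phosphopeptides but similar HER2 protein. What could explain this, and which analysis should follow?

Lower phosphopeptide signal with unchanged protein suggests that a smaller fraction of HER2 is phosphorylated, but two alternatives deserve weighing.

Separate TMT sets can differ in labelling, enrichment and instrument performance. To create this result, those differences would have to track response and survive normalization. Each set holds nine randomized tumours and the same reference, so shared effects largely cancel and the remainder mostly adds noise. A batch artefact is therefore unlikely, provided the sites were measured in most sets.

Delayed freezing can also alter phosphorylation while sparing protein abundance. However, the biopsies precede any knowledge of response, so handling would have to differ systematically by chance or by collection centre. Median-centring removes global shifts, and freezing records can reveal any imbalance.

The likeliest reading is that non-responders express HER2 but signal less through it, making them less dependent on the drug target. Reduced ligand supply or HER3/EGFR dimerization, increased phosphatase activity, or feedback from a bypass driver could each explain this. The next analysis should model each site's log2 ratio against response, adjusting for HER2 protein and including TMT set, oestrogen receptor status and tumour content. Activating tyrosines, such as Y1221/1222 and Y1248 if detected, should be separated from serine and threonine sites, which may reflect feedback. Kinase-substrate enrichment should then test downstream activity. Low HER2 phosphorylation with sustained AKT or ERK output would favour bypass signalling, prompting checks of PIK3CA, PTEN and other receptors, whereas low output throughout would favour another driver, such as the oestrogen receptor.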